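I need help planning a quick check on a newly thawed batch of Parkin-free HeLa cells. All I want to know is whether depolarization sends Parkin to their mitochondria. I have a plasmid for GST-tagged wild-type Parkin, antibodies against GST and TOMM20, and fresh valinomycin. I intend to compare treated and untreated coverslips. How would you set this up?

Use the plasmid you have. GST causes trouble when someone asks whether recruitment depends on catalysis, since it allows the dead C431A mutant to accumulate and hides its defect. Ash does the same. You are expressing wild type and asking only whether it responds to depolarization. Wild type also moves when tagged with HA or EGFP, so a response with GST means what you would ordinarily take it to mean.

Seed and transfect the coverslips together. Once the protein is expressed, give half of them 10 μM valinomycin for 3 hours and the others an equal volume of DMSO. Fix them, stain for GST and TOMM20, and include an untransfected coverslip to judge antibody background.

Photograph both conditions at identical settings. Among healthy, transfected cells, count those in which Parkin is concentrated on TOMM20-positive structures, preferably without knowing the treatment. If Parkin is diffuse with DMSO and mitochondrial with valinomycin, record that the batch supports depolarization-triggered recruitment and start using the cells.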